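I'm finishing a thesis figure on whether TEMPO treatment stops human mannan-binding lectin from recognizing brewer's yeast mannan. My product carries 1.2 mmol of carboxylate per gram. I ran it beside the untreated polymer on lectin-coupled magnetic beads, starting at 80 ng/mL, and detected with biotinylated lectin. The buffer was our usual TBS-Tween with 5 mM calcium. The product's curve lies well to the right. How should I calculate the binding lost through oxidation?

Reading the loss straight from those curves could blame oxidation for a deficit that extra calcium partly reverses. Your carboxylate is only about 0.1 µM, but that rules out only bulk calcium depletion. Repeat both dilution curves in 5, 30 and 100 mM calcium, including the washes and detection mix. For each buffer, subtract its blank and divide the product concentration by the untreated concentration that matches its signal below saturation. Plot this ratio against calcium, adding points until it flattens. Show the full plot, and call only the surviving gap a loss that calcium cannot restore.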